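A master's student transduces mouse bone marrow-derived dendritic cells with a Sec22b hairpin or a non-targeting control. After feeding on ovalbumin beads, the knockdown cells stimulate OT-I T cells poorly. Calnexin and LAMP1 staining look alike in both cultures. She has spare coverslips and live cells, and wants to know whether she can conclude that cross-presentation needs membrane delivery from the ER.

**1. What could her stains have missed?**

Sec22b shRNA can almost eliminate storage endosomes, marked by insulin-regulated aminopeptidase (IRAP) and syntaxin 6, while ER and lysosome markers look normal. IRAP trims peptides, and its endosomes slow phagosome maturation. Losing it impairs cross-presentation even when ER proteins still reach phagosomes, so she could overestimate the role of ER delivery.

**2. How should she look for this loss?**

She should measure both markers against residual Sec22b in each cell, since uneven knockdown supplies a dose series.

She co-stains Sec22b with IRAP, syntaxin 6, GM130 and LAMP1, adding EEA1 if possible. She collects unsaturated confocal stacks of at least ten planes at identical settings for both cultures, then plots each marker's mean intensity against Sec22b. Depletion gives strong positive correlations for IRAP and syntaxin 6. EEA1 should correlate weakly, GM130 may correlate negatively, and LAMP1 should stay flat.

Syntaxin 6 also occupies the trans-Golgi network. On sum projections, she therefore divides integrated density by area inside and outside the Golgi, and compares outside-to-inside ratios between cultures to separate redistribution from overall loss. If both markers are normal, this explanation is unlikely.

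**3. What follows if both are depleted?**

She pulses cells with ovalbumin beads for 20 minutes, chases for zero or 40 minutes, and measures LAMP1, Rab7 and remaining ovalbumin on isolated phagosomes by flow cytometry. Earlier marker arrival and faster antigen loss resemble IRAP deficiency. She measures ER delivery separately through phagosomal calnexin or TAP, ideally beside IRAP-knockout cells. An inhibitor cannot replace those cells, because it lowers presentation without detectably altering maturation.

The evidence for endosome loss is thin, resting on one hairpin with reported off-target effects, and the loss is not a proven cause of poor presentation. She should check that shRNA-resistant Sec22b restores both endosomes and presentation, or confirm by knockout.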